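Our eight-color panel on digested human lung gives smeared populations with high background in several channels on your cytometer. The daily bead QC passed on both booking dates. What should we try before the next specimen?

With bead QC passing, the likeliest causes are dead cells, debris and lung autofluorescence. Please send us your existing files so we can check compensation and plot signal against time for clogs.

On spare digest, compare unstained, viability-only and fully stained cells. Background that disappears with live gating calls for gentler digestion, DNase I at about 50 to 100 µg/mL, red cell lysis and filtering. Diagonal smears in unstained cells indicate autofluorescence, usually from macrophages, so leave FITC empty to gate them separately and move dim markers to bright red dyes. Background only after staining calls for Fc block, titration and fresh single-stain controls.

Before the next specimen, run the panel on PBMCs with and without your enzymes to check for epitope loss. If autofluorescence still dominates, try spectral cytometry.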